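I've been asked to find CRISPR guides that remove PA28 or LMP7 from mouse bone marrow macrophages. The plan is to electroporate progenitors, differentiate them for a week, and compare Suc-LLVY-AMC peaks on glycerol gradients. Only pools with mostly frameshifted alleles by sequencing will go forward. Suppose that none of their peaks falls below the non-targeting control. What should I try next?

Poor delivery is what everyone would blame, but sequencing will already have excluded it. So I should question the readout, which adds up many particles' activity while I care about single ingredients. If the remaining machinery covers for a missing piece, successful removal looks just like failure.

What could cover here? For PA28, perhaps the 19S cap. That's untested, but the peak can stay near normal in a full knockout. For LMP7, β5 moves into the core, and I can't predict the result: different labs find cleavage down, level or up, and the disagreement is unexplained. If I redesigned the guides now, I might throw away ones that work.

My next move would be to look at the proteins, since cleavage can't be trusted to show that either is gone. I'll save lysate from every pool, blot for both PA28β and LMP7, and rank guides by band loss. For guides against PA28α, I'll probe that subunit too, because PA28β might miss its selective loss. I'll also run macrophages from established knockouts of each beside wild type, in replicate and in my own buffers. Only if those separate clearly will I give peak size any weight.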